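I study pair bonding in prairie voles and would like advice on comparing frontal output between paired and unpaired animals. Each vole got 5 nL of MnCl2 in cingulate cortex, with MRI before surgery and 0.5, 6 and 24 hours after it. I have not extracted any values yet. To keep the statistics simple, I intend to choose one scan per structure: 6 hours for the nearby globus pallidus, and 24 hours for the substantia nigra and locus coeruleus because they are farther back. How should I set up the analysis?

Keep both delayed scans for every structure. Your proposed choices could catch the pallidus before it has filled and the locus coeruleus after it has begun to empty, making a real group difference harder to see.

The most useful step is to work out what will still be supplying each region overnight. Travel probably takes little of that time. At an approximate speed of 5 mm/h, a 10 mm path takes two hours. Meanwhile, a few nanoliters in cortex can be largely cleared in a day.

A direct target such as the locus coeruleus should therefore provisionally be stronger at 6 h. The pallidus and nigra may be stronger at 24 h, because the striatum collects a large amount of Mn(II) and could keep feeding them. Your late choice for the nigra is reasonable on those grounds.

I would run the analysis in this order.

1. Bring all scans into a common space and normalize intensity.
2. Map the dark injection cores at 0.5 h and check that placement is similar across groups. Sites a millimeter apart can label different targets.
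3. Verify that the source fades by 24 h and that the striatum becomes strongly labeled.
4. Measure mean intensity S in bilateral regions about 0.3 mm across. Look for ventricular spillover around the locus coeruleus.
5. Convert each value to 100 × (S(t)/S(0.5 h) − 1), which discounts initial diffusion.
6. For each structure, fit time, pairing status and their interaction, with vole as a random effect. Specify the 6 h group contrast as primary for the locus coeruleus and the 24 h contrast for the other two.

If you also report extent, meaning significant voxels divided by all voxels in the structure, treat it as a separate outcome. These directions are borrowed from sparse mouse data, so check the timing in a few additional voles with more frequent scans before fixing your primary contrasts.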